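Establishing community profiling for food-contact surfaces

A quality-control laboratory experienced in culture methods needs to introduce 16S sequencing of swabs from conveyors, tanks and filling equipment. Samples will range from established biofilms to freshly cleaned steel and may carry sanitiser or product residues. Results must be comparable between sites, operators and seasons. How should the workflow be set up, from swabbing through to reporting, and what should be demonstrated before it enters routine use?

Use one fixed workflow that pairs 16S sequencing with total 16S qPCR and existing culture tests. Cleaned steel often yields too little DNA to profile, and qPCR identifies those samples.

1. Swab mapped 100 cm² areas at a fixed time after cleaning, using flocked swabs moistened with a neutraliser suited to the sanitiser. Record product, sanitiser and operator.
2. Keep samples chilled and freeze within 24 hours, preferably at −80 °C. Take separate swabs for culture.
3. Extract with bead beating and inhibitor removal, eluting in 50 µL. Handle biofilms separately from clean surfaces, and separate pre-PCR from post-PCR work.
4. Include field, extraction and PCR blanks and a diluted whole-cell mock community in every batch. Check inhibition with a qPCR spike.
5. Amplify V3–V4 for 25 to 30 cycles, aiming for 20,000 to 50,000 reads per sample. Outsourcing sequencing is sensible initially.
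6. Use fixed DADA2 and SILVA versions, removing chloroplast and mitochondrial reads.
7. Report genera and copies per cm², marking samples within about tenfold of the blanks as insufficient for profiling.

Before routine use, demonstrate recovery, the lowest reliable input, residue tolerance and storage stability using inoculated steel and belt coupons. If staphylococci or streptococci come out low, try lysozyme plus mutanolysin, then proteinase K, for 30 minutes each to weaken their walls before beating. The benefit varies between labs and may not carry over from milk to swabs, so check against the mock's known composition. Show agreement across operators, sites and kit lots against preset limits, then build a year's baseline before setting alerts. Reports should state that 16S also detects dead cells and cannot replace pathogen testing.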